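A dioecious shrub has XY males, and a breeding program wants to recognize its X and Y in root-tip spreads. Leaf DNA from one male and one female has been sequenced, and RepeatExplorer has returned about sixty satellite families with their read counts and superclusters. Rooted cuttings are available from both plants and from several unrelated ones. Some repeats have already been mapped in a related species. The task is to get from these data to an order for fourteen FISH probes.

Ordering the fourteen most male-enriched families could buy autosomal markers while missing the best sex chromosome landmarks. The reason lies in how reads accumulate.

Let A be a family's total autosomal amount, and X and Y its amounts on those chromosomes. Sequencing samples them all, so the male/female ratio is approximately:

R = (A_male + X + Y) / (A_female + 2X)

Large A pulls R toward 1. If A = 100X in both plants, ninefold Y enrichment gives just 110/102, or 1.08. Position is absent from the formula, so equal blocks on different arms go unnoticed. Finally, A differs between plants. A polymorphic autosomal cluster can produce the highest ratio and megabases of excess, so filtering by absolute difference does not remove it.

These properties lead to the following steps.

1. Normalize abundances to library size and calculate R. Keep families with R ≥ 2 or no female reads even below 0.02% of the genome. They are noisy but can be Y-exclusive.
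2. Give up to seven probes to families with R ≥ 2, no female reads or R < 0.75. Start with the most abundant in each direction, then move to rarer ones.
3. Reserve at least seven regardless of R, since these recover what the ratio cannot see. Begin with families on the relative's sex chromosomes.
4. Add families sharing a supercluster with ribosomal DNA, especially if silver staining puts a nucleolar organizer on the suspected pair.
5. Complete the panel with clearly tandem families, both the most abundant and moderate ones, around 0.1–0.25% of the genome. The top few may be diagnostic or may label every centromere, so test them.
6. Hybridize several plants per sex, including those sequenced. Score arm, position, site number and intensity. Orient shared signals with two-color FISH and confirm consistency, because X sites also vary.

The split and abundance guides rest on few species, and the advice on rare families rests on one, so let your slides decide. Barely differentiated chromosomes may have no diagnostic satellite.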